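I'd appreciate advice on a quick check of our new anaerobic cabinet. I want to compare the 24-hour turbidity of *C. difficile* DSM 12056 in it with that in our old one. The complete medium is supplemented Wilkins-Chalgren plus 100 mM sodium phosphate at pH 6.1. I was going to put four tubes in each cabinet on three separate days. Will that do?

Yes, it will. Strong phosphate becomes a concern when you are measuring an added organic acid's effect, because it can make succinate inhibitory or intensify propionate inhibition while looking harmless in the control. You are adding no acid, and at pH 6.1 this strain's turbidity isn't reduced by 100 mM phosphate alone. A series of buffer concentrations would add nothing to your comparison.

Split one batch of pre-reduced broth and one inoculum between the cabinets each day, confirm the pH, and subtract sterile blanks. Keep your buffer and compare the paired daily means.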